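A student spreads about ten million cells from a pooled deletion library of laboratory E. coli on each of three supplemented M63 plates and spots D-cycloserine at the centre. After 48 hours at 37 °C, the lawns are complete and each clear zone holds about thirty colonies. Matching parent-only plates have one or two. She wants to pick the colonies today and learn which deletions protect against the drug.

A lawn grows where drug is scarce, so it can be finished days before partly inhibited mutants show up inside the zone.

**1. When does that gap change the scoring day?**

It matters with sulfonamides, whose resistant colonies can need about a week. An empty sulfonamide zone at 48 hours is inconclusive. An unfamiliar drug or medium also calls for following plates for at least a week.

**2. Should she wait?**

No. D-cycloserine is not a sulfonamide, and 48 hours generally suffices for other drug classes on this medium at this temperature. Her library colonies are already visible and far outnumber those on the controls. She should pick today.

**3. How does she get from colonies to genes?**

She identifies up to about 48 colonies per plate by sequencing and calls a gene when at least two separate colonies carry its deletion. She then mixes each candidate 1:500 with the parent, repeats the 48-hour assay and tests four colonies from inside the zone. Recovering the mutant three or four times is strong confirmation.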